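An imaging physicist would naturally assume that dark lamps are electrically silent. Yet I read that room lighting can contaminate weak deuterium magnetic resonance signals while switched off, probably because its drivers stay powered. Only cutting the circuit at the breaker gives a proper reference. I take from this that an on-off comparison hides whatever persists in both states.

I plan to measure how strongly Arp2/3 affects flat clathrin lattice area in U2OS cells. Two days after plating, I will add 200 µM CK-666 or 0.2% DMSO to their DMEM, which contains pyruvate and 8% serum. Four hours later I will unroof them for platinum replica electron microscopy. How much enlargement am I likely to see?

Mine is an on-off comparison too, with an unverified off. The drug is the light switch, and actin branching is the noise that may carry on regardless. Whatever those branches do in both groups will cancel out, so I expect modest enlargement at best, and would credit Arp2/3 with too little.

No analogy would have told me that serum matters, but in 2–10% serum CK-666 leaves branched actin plentiful. The evidence is qualitative and the mechanism unresolved. Lowering serum is not quite a breaker either, since a few small networks remain.

I will give the cells about 18 hours in 0.1% serum, then four hours of 200 µM drug at that same serum level. Starvation enlarges flat lattices somewhat, so my baseline will be identically starved DMSO cells. Before measuring any areas, I will score lattices for contact with branched actin in both sets of micrographs, and call a null result inconclusive if treated cells still commonly show it.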